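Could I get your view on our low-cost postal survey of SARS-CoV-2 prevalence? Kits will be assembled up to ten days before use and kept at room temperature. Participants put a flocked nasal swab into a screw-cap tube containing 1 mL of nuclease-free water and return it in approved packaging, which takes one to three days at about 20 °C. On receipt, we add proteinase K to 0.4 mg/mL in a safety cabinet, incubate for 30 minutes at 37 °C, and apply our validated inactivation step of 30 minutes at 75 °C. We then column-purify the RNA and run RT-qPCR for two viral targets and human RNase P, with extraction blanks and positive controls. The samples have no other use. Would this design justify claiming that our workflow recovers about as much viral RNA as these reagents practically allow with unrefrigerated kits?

Ten days of storage should do nothing to water in a sealed tube, and your column should remove most PCR inhibitors along with the proteinase. Heating may cost some RNA, but short PCR targets tolerate moderate fragmentation, and digestion beforehand reduces the nucleases that would make it worse. I would leave the validated inactivation alone.

The journey is harder to dismiss. A nasal swab brings its own ribonucleases, so the water stops being nuclease-free as soon as it is used. Water also ruptures cells, releasing viral RNA that was never packaged. Intact virions may protect their genomes quite well, but exposed RNA can be cut within minutes, and yours waits 24 to 72 hours before anything attacks those enzymes. That is roughly fifty to a hundred and fifty times the length of your digestion, which cannot restore what has gone.

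Would your controls show the loss? Blanks detect contamination, and positive controls show that the laboratory steps work. The usual RNase P assay also amplifies genomic DNA, so it can look healthy after extensive RNA decay. Everything could pass while weak positives slipped below detection and lowered your prevalence estimate.

Your claim concerns the best these reagents can practically do, and the same proteinase K could be put in the tube at assembly. It is a robust enzyme that works at room temperature, so it could start destroying nucleases at collection, and you have no need to keep the virus viable. It might lose activity over ten days in dilute solution, or uncover protected RNA before the nucleases are gone. I therefore cannot promise an improvement, but a substantial one is plausible, and your design never tests it.

I would not make the claim yet. First split fresh positive swab material between plain water and proteinase K tubes stored for ten days, hold both for three days at 20 °C, and compare viral copies after processing. That small experiment should decide which kit you post.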